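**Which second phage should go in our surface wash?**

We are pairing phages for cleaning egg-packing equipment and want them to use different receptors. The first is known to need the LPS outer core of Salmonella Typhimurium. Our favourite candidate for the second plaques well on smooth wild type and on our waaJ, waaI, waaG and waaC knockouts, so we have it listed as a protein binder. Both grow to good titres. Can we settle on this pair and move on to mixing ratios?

**Accepted answer**

Hold off, because both phages might need the core. All four knockouts lose O-antigen along with their core sugars. Without that covering, a phage may reach an outer membrane protein that it cannot use on wild type. Your entire panel could therefore give plaques even if infection of smooth cells strictly requires a core sugar.

Settle this before choosing the pair:

1. Add ΔwaaB and a complemented derivative. This is the decisive comparison, since ΔwaaB loses the branch galactose, Gal II, but keeps O-antigen.
2. Check by silver staining that its LPS ladder resembles wild type. A thin ladder could leave proteins accessible.
3. Add ΔwaaL, which is rough with a complete core. If it resists the phage, O-antigen is required and truncations cannot tell you about the core.
4. Calculate efficiency of plating as mutant titre divided by reference titre. Compare smooth strains with wild type and truncations with ΔwaaL.
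5. Measure adsorption on everything, even strains that plaque well. Begin at 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Pellet the cells and calculate 1 − (supernatant titre / cell-free control titre). Weak binding with normal plaquing suggests that the core helps attachment to rough cells without being essential there.
6. Preincubate the phage with purified LPS. If it binds Gal II, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not.
7. Delete any suspected protein receptor in both smooth and rough backgrounds to see where it matters.

If ΔwaaB is resistant and complementation restores infection, both phages depend on the outer core in smooth cells, and you should reconsider the pairing. If it remains sensitive, you have excluded only a need for Gal II. Nobody knows how common this change of route is, so let these strains decide for your candidate.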